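An optical reading includes everything that emits or absorbs in its channel, so changes in the surroundings can be mistaken for changes in the target.

A tumour probe designed to light up on meeting an enzyme still glows faintly beforehand. When it is left on tissue without rinsing, that glow is scored as enzyme activity, even in healthy regions.

Bacteria can fade a dark wood extract, probably by degrading some ingredients. Because growth is judged by how much light the culture blocks, the fading cancels part of the increase and growth is underestimated.

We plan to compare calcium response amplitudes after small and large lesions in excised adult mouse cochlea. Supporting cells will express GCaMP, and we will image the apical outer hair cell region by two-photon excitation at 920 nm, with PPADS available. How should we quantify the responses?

Here too, the surroundings may change during measurement.

- **Target:** GCaMP matches activated probe or bacteria.
- **Other contributor:** epithelium matches intact probe or extract.
- **Error:** added light, as with the probe, would overstate calcium.

Injured cochlear epithelium can brighten without indicator. Because this also lasts roughly a minute and is reduced by PPADS, at least in young cochleas, neither kinetics nor blockade can be assumed to distinguish it in adults.

For each lesion size, ablate several indicator-negative littermates, matching age, turn, depth, power and gain. Calculate ΔF from a 30-second baseline, and call it calcium where it follows expressing cells and clearly exceeds the matching control.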